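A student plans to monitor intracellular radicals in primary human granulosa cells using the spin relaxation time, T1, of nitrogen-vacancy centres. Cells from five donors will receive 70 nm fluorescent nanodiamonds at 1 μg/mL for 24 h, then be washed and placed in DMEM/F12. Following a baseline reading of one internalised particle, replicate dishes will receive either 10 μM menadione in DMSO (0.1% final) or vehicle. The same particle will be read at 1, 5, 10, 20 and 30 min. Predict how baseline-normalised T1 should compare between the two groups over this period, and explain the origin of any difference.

Nitrogen-vacancy centres relax faster when nearby unpaired electrons create magnetic noise. Cellular reductases convert menadione to a semiquinone, which passes an electron to oxygen, producing superoxide and regenerating menadione. This cycling can sustain a raised radical concentration around an internalised particle.

Could the additions change T1 directly? Menadione and DMSO are both closed-shell molecules, so neither supplies appreciable electron spin noise. They would have to alter the diamond's surface or charge state enough to rival the cellular signal, which is unlikely at 10 μM and 0.1% for a protein-coated particle inside a cell. The vehicle also accounts for DMSO and repeated illumination. A cell-free menadione reading would check the remaining possibility, but I would expect little change. Particles retained in endosomes might respond less strongly, although that should reduce the difference rather than reverse it.

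Expect normalised T1 to stay near one with vehicle and fall progressively below one with menadione. The groups may overlap at 1 and 5 minutes, with separation likelier from roughly 10 to 30 minutes. The difference reflects radicals generated by cellular redox cycling near the particle, rather than superoxide specifically or hydrogen peroxide, which is not paramagnetic.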